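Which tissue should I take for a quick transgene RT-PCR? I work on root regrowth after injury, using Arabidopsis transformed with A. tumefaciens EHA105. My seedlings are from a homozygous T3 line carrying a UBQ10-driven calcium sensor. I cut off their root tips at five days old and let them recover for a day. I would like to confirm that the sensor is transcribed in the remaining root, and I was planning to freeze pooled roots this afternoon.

Best answer: Freeze the roots as planned. Sampling beside a cut can mislead after transient infection, as in young ice plant seedlings, where EHA105 gives expression mainly in cotyledons despite the root wound. Your T3 seedlings inherited the construct in every cell, so it does not matter which organ the bacteria transform, and UBQ10 is active in roots. Blot and freeze them promptly, treat the RNA with DNase, and run the sensor primers with a plant reference, a no-RT control and a plasmid control. Roots are the right sample for your question.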